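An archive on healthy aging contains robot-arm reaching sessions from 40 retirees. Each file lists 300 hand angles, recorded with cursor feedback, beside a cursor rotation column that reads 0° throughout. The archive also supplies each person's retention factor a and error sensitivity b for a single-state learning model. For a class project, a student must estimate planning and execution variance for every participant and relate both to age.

Use the standard model with constant variances for these files.

**1. Why is that sufficient?**

Constant variances mislead during adaptation, when a large fast state appears to bring extra planning noise that gets mistaken for execution noise. These rotations were all zero, so no large fast state developed, and there is no reason to add state-dependent noise.

**2. What is the calculation?**

Model the centered angle as y = x + v, with the plan updating as x_next = ax − by + w. Execution noise v has variance σ², and planning noise w has variance s². Put F = a − b, begin with plan mean m = 0 and its stationary variance P, and iterate:

```
S = P + σ²;  K = (FP − bσ²)/S
m_next = Fm + K(y − m)
P_next = F²P + s² + b²σ² − SK²
```

Find the two variances that minimize Σ[ln S + (y − m)²/S].

**3. How is the project finished?**

Generate artificial sessions from each fit and refit them to obtain uncertainty intervals. Then regress each estimated variance on age.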